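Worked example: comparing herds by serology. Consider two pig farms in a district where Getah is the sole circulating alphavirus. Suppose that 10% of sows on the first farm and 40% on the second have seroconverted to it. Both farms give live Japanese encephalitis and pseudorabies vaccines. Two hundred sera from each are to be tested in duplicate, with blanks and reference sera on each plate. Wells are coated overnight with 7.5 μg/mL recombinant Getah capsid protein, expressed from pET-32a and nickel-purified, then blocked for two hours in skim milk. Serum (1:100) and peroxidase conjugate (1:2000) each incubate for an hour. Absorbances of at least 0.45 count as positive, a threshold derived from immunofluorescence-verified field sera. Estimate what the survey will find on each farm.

The absorbance reports any pig antibody that stays in the well, so it helps to ask what would bind if a sow had never met Getah. Vaccine antibodies are an obvious candidate, but Japanese encephalitis virus is a flavivirus and pseudorabies virus is a herpesvirus, and neither has a capsid antigenically related to Getah's. Meaningful cross-reaction would be expected from other alphaviruses, and none circulates here. To turn 10% into 20%, about one in nine Getah-negative sows would have to cross the threshold, and there is no good reason for those vaccines to do that.

A more plausible source of background is the antigen preparation. The pET-32a product normally carries an E. coli thioredoxin tag, nickel purification leaves some bacterial protein, and sows commonly have antibodies to E. coli. Blanks wouldn't reveal this. However, the 0.45 threshold came from field sera classified by immunofluorescence, so the negatives should already have included ordinary antibacterial and vaccine antibodies. A Getah-free herd should therefore read mostly below it, with perhaps a few percent of false positives. Nothing given suggests that either farm has unusual background.

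Some weakly positive or recently infected sows may also be missed. As a rough illustration, 95% sensitivity and 97% specificity would give apparent prevalences of 12% and 40%, leaving the contrast almost intact.

Expect about 10% positive on the first farm and 40% on the second, or roughly 20 and 80 of the 200 sera. Sampling alone allows about 6–14% and 33–47%, and a few false positives may nudge the lower figure upward. The survey should clearly and correctly show much greater Getah exposure on the second farm.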